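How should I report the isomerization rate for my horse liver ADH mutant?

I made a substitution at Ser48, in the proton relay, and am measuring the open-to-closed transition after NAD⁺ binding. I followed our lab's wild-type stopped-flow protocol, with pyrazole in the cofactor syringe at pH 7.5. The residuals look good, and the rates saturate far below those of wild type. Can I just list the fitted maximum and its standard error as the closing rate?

Best answer: Not yet. Your data could fit equally well with the slow step before or after pyrazole binds. Afterward comes proton loss with adduct formation, exactly what a Ser48 substitution might impair. Being first-order, it stays slow even at infinite pyrazole.

Repeat with trifluoroethanol, which makes no adduct, and caprate, which needs no deprotonation. Watch protein fluorescence (excite at 295 nm, collect 320–340 nm). Reasonable starting conditions are 2 µM sites, 0.05–1 mM NAD⁺ and 4–30 mM trifluoroethanol, with wild type alongside.

For each trap, compare the maximum rate, and that maximum divided by the half-saturating NAD⁺ concentration, with wild type. An enzyme that closes before the trap arrives must close with the same constants every time. If your defect mostly vanishes on switching, you were timing pyrazole chemistry. If the traps agree, your protocol is fine.

Then get closing and reopening from a global numerical fit to the fastest trap's raw curves, letting each species fluoresce differently. Call them model-dependent, as even that trap could be partly limiting and the precedent is slender.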